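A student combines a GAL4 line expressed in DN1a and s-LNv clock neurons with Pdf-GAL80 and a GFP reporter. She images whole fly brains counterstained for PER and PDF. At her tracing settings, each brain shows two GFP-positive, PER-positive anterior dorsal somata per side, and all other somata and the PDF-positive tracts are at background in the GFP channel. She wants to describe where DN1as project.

**What should she do?** She should trace the labeled fibers directly and assign them to DN1as.

**When would that mislead her?** It would if she had only assumed silencing. GAL80 can fail in entire groups expressing its namesake gene, as cry-GAL80 can in s-LNvs with Clk206-GAL4. The surviving cells' branches must then be excluded before any are credited to the target.

**Why can she proceed here?** Her counterstained brains show that the s-LNvs lack GFP and that DN1as are labeled alone, so there is no competing arbor to exclude.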